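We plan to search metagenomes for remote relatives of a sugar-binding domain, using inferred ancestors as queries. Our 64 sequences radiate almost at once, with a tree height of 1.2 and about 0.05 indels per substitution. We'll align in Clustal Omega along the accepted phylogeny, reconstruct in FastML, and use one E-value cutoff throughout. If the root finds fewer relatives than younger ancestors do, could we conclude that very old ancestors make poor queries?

You would be comparing outputs from one pipeline as though it served them all equally well. When a setting helps some outputs and harms others, it creates a difference between them that is easily taken for biology.

Here that setting is the guide tree, and its effect changes with age, the very thing you're studying. In deep, indel-rich radiations, handing Clustal Omega the correct phylogeny improves most ancestors but degrades those near the root. This finding rests on simulations and has no established explanation. It means that your root could search poorly because it was badly reconstructed, while the younger queries got a boost. You might then abandon deep queries for a fault of the alignment.

Before drawing that conclusion, give the root its best chance. Align with MAFFT L-INS-i, using `--localpair --maxiterate 1000`, which is more accurate for the oldest nodes than Clustal Omega or the phylogeny-aware aligners. Add a PRANK alignment guided by your phylogeny, as that program gains from it throughout. If Clustal Omega has to stay, let it make its own guide tree for the root query and supply yours for the shallower ones. Reconstruct on the accepted phylogeny in every case, without trimming, and run the search with each version of the root to see whether the deficit persists.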